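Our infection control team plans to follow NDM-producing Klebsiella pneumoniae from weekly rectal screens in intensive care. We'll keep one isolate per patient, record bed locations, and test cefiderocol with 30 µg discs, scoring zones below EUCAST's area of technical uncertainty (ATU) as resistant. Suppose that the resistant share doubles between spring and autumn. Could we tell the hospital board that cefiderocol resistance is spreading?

You would be following how often an indirect reading crosses a fixed line. When many specimens lie near that line, a small change in assay materials or in the mix of specimens can move the count sharply, with little change in the property you care about. Using one protocol throughout doesn't guarantee a constant error.

Your reading is the zone, and in NDM producers it can indicate cefiderocol resistance where the MIC is susceptible. This probably reflects MICs near the breakpoint together with disc and agar effects, as the drug's uptake depends on iron. Both seasons' rates could be too high. The doubling might come from different plates, or from a clone with small zones and susceptible MICs. Such a clone would still matter to infection control, but the board could wrongly give up on the drug.

You couldn't make the claim yet, because even zones below the ATU can be falsely resistant. Freeze the isolates from both seasons, and test all those within or below the ATU by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, mixing seasons in each run. Recalculate each rate as isolates with MICs above 2 mg/L, or your current breakpoint, divided by all isolates tested. True resistance does occur, so if the rise survives, follow it up with typing and your bed records.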